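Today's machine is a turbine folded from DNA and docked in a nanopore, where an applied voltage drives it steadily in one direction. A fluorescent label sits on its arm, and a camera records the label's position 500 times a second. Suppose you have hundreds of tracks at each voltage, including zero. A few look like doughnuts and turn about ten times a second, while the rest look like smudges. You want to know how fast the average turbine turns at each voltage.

An average of the doughnuts could come out too slow. Many smudges may be working turbines, and the widest, clearest orbits can belong to the slower ones. Counting turns in the smudges won't rescue you, because noise throws the position across the center and turns go missing.

So let frequency do both the choosing and the measuring. For every single turbine, take the two-sided power spectrum of x + iy. Call the driven direction F and the opposite direction R. Jiggling feeds both equally on average, so subtraction leaves the rotation.

Compute sum(F − R)/sum(F + R), here from 0.5 to 250 Hz, and fit a Gaussian to F − R over the longest spinning stretch. Start by demanding scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the area. Tighten until almost nothing passes at zero voltage. Then average the Gaussian centers, which are revolutions per second.

Evidence for the slow bias is thin, so check it here by comparing spectral speeds of doughnuts and accepted smudges.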